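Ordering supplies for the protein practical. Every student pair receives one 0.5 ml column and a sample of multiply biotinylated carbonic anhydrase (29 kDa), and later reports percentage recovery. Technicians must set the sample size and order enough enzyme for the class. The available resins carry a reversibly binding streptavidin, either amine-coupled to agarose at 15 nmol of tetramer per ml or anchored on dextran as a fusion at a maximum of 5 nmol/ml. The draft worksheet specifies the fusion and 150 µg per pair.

1. Settle capacity before ordering, because students would mistake an overloaded column for poor technique.

2. Multiply each resin's molar density by targets bound per tetramer. Begin with 1.0 for amine coupling and 1.5 for oriented anchoring, giving 15 and 7.5 nmol/ml. The fusion looks preferable molecule for molecule, but its threefold lower density costs more than orientation gains.

3. Multiply by 29 kDa and 0.5 ml to obtain micrograms, then take 80% as a margin. This allows about 170 µg on agarose and 87 µg on saturated dextran. Running the dextran half saturated would halve its allowance again.

4. Change the worksheet to agarose, since 150 µg exceeds even the fusion column's full estimated capacity of about 110 µg.

5. Overload one column for 30 minutes, subtract flow-through and wash protein from the input, and measure the eluate. The starting ratios come from limited work with a larger target, and bound enzyme may not all elute.

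6. Order the confirmed load multiplied by the number of pairs, adding enough for labelling losses and repeats.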